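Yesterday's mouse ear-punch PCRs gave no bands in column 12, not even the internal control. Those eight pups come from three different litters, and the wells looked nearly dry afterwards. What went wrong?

Those reactions almost certainly evaporated. Nearly dry wells along one edge point to a poor seal, and losing the internal control across three litters fits a plate problem. The eight pups are simply untyped, and their lysates should be fine.

The likely causes, in order, are these.

1. The seal lifted along that edge. Film applied slightly off center leaves little to grip beyond column 12. Center it on a dry plate, press with an applicator, and go around the outer wells twice. If you used strip caps, check that each one seats fully.

2. The lid pressed unevenly. Check that it is tightened properly and set to about 105 °C, and that the plate sits flat and suits the block. For a partial plate or strips, put empty tubes of the same height on the opposite side.

3. The column started short of master mix. This is plausible if you filled it last from a nearly empty reservoir. Make 10% extra and check the levels after spinning down.

If you still have the plate, look for loose film, warping, or missing ring impressions around those wells.

Rerun the eight lysates in capped strip tubes in the middle of the block, with a known heterozygote and a water control. If the volume holds and the heterozygote works but the pups stay blank, try their lysates diluted 1:5 and 1:10 to reduce inhibitors before considering new tissue.

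Before your next full plate, cycle a sealed plate of water at your usual volume, spin it down, and compare levels. If nothing is lost, yesterday was probably a sealing or filling slip. If column 12 dries again, repeat on another cycler. Loss on both implicates the plate or film, while loss on only yours means the lid needs attention. Until then, leave the outer columns free of samples and use 20 to 25 µl reactions, which tolerate small losses better.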